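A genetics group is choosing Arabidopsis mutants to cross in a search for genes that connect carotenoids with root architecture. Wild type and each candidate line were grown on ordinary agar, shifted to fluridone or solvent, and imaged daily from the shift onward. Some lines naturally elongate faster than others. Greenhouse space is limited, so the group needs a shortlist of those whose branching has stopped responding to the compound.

The usual ranking uses the change in total laterals or laterals per centimetre, but either can make a responsive line look resistant. The reason follows from where laterals arise.

Let U be the number gained on root formed before the shift, an effect attributed tentatively to a short-lived auxin rise. Let V be the number lost on root formed afterwards. The total changes by U − V. This is zero for a resistant line, but also for one with a large gain and an equal loss. Fast-growing lines may have more new laterals to lose, shifting that balance. Density adds a genotype-dependent denominator, while new growth alone measures V and overlooks genes needed for U.

Selection therefore requires both quantities. Split each root at its initial tip position and calculate, within each genotype:

U = mean treated upper count − mean solvent upper count.

V = mean solvent lower count − mean treated lower count.

Use days three to four and retain segment lengths. Shortlist lines whose U or V is clearly smaller than in wild type, noting which. Before crossing, inspect the other days to exclude a simple delay.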